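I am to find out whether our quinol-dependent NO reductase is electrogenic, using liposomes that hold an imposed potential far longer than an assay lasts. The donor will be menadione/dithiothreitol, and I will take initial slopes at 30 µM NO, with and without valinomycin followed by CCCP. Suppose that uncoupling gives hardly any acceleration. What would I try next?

Most people would blame leaky vesicles, but these hold a potential long enough.

I am less comfortable with treating the rate plus drug as the rate minus exactly one process. If a compound also touches something else that feeds the measurement, both effects arrive as a single number. DAPT, used to block Notch signalling, can also weaken drug-triggered calcium entry in endothelial cells by an unknown route, so Notch can be credited with too much.

My intended target is the gradient, and the obvious second target is the reductase. Valinomycin does inhibit one enzyme of this type, leaving about 70% of its activity. That would work against the acceleration: a true uncoupled/coupled ratio of 1.4 would read about 1, and I might call an electrogenic enzyme electroneutral. CCCP cannot rescue this while valinomycin remains.

So I will first assay detergent-solubilised enzyme, which cannot build a gradient, with solvent, each ionophore and both, keeping my working doses and donor. I want a protonophore whose rate divided by the solvent rate is near 1, and 10 µM CCCP is my first candidate. That goes alone into fresh liposomes. My initial slopes must go too, since NO above about 20 µM can inhibit uncoupled vesicles preferentially. I will run separate traces to exhaustion and compare them at a matched concentration near 5–10 µM NO.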